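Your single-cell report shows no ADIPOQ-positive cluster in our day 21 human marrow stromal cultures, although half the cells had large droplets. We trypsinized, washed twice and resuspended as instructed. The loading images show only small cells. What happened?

Most likely the adipocytes floated during the washes and were discarded with the supernatant, with some bursting along the way. Seeing only small cells at loading puts the loss before capture, so the missing cluster doesn't mean differentiation failed.

I'd repeat this with single-nucleus RNA-seq. Scrape the cultures directly into cold nuclei lysis buffer with RNase inhibitor, dounce gently, filter at 40 µm and spin at 500 g for five minutes at 4 °C. Remove the fat layer first, then wash the nuclei in a clean tube and check them with DAPI.

Beforehand, you can confirm the loss by comparing ADIPOQ by qPCR in a directly lysed well and a washed pellet. Cultured adipocytes can float or pellet, so to see where yours go, check both the surface and the pellet under the microscope before aspirating each wash. The existing data still describe the stromal fraction, but not the whole culture's proportions.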